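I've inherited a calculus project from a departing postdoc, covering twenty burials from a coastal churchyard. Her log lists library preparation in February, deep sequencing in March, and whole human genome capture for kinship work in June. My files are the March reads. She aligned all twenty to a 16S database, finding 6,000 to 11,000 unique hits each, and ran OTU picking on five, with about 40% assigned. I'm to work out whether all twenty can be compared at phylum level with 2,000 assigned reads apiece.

Can I carry her 40% across to the other fifteen? I would hesitate if that rate came from shotgun data and the remaining files came from captured libraries. Whole human genome capture can leave calculus with only about half its former assignment rate, while the 16S proportion gives no warning.

The dates settle it. All my reads were generated in March, three months before capture. They are ordinary shotgun data, as were the five she finished, so I can use her rate as it stands.

I'll start with the usual estimate, which is 16S hits multiplied by the assignment rate. The smallest library should give 6,000 × 0.4 = 2,400 assigned reads, and the largest should give 11,000 × 0.4 = 4,400. Both clear the target, so I see no reason to request more sequencing.

Then I'll confirm that trimming and duplicate removal were consistent across the files, and run OTU picking on all twenty with her reference database and identity threshold. Rerunning her five will show whether my setup matches hers.

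After that I'll replace the estimates with real counts. The smallest library needs a third of its hits assigned to reach 2,000, so there is some room for differences in preservation. If one falls short, I can lower the common depth a little or leave that sample out and say so.

I'll also go through the blanks and look for soil contamination, as I would with any excavated material.

Finally, I'll rarefy to the common depth, collapse the OTUs to phyla, and compare the burials. I can tell the group today that 2,000 looks achievable with the files we have.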